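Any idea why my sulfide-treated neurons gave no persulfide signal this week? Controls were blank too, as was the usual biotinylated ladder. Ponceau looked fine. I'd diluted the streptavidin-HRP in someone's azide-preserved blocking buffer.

The azide is almost certainly the cause, because it inhibits HRP. The biotinylated ladder doesn't depend on your labeling chemistry, so its disappearance points to detection, and the Ponceau shows that the transfer worked.

You can probably rescue the same membrane without stripping it:

- Wash it four times for 10 minutes in TBST, using a clean tray. If it is PVDF and has dried, rewet it in methanol first.
- Reblock for 30 minutes in fresh, azide-free 3% BSA in TBST. Avoid milk, which contains biotin.
- Incubate for an hour in freshly diluted streptavidin-HRP at your usual concentration, or about 1:10,000, then wash and develop.

The signal may be weaker because the first conjugate still occupies some of the biotin, so take longer exposures too.

If the ladder stays blank, add 1 µL of diluted fresh conjugate to 100 µL of ECL and image the tube. No light means the substrate or conjugate has gone off, so repeat with borrowed ECL to find out which. If it glows, rerun your leftover labeled lysate on a new gel, since the old membrane's biotin is probably masked.

Throw out the dilution containing azide, but keep the stock, which should be fine. You shouldn't need to treat more neurons.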